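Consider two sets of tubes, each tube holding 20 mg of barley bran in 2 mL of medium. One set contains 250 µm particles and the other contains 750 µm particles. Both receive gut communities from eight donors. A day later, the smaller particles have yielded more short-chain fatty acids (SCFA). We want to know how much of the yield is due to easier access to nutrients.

Most people would subtract coarse from fine and call the answer access. However, each yield is approximately Y = B + N + P, where B is the donor's baseline, N is the nutritional contribution and P is any physical effect of particles. Subtracting within donors leaves ΔY = ΔN + ΔP.

For spheres, area = 6 × mass / (density × diameter), so a third of the diameter means triple the surface. Finer inert particles can raise SCFA modestly, even after 24 hours in 5% glucose, so we cannot assume ΔP is zero.

Inert beads make ΔN zero and thereby isolate ΔP. Yet particles can only boost fermentation if there is something to ferment. Therefore, culture the same communities with washed beads of both diameters, at several masses from 0 to 500 mg, holding glucose constant within each series. Use 5% and a level matching the bran's yield.

At similar surface area, ΔN ≈ ΔY(bran) − ΔY(beads). Differences in shape, chemistry and carbon supply make this approximate. Evidence across laboratories is mixed, so verify that your bead effect grows with mass and declines with diameter.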